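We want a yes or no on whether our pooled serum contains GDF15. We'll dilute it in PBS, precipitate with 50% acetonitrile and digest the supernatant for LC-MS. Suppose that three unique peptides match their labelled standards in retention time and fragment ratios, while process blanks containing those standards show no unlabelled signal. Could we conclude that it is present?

You are measuring what survives a cleanup, which often means that some target has been thrown out unseen. That may well happen in your tubes. Salt lowers the acetonitrile percentage at which small proteins precipitate, so PBS can send GDF15 down with the albumin. People who need good recovery dilute with water and use 60%, where abundant proteins fall and small ones stay in solution.

For that loss to mislead you, though, your conclusion would have to rest on an amount or on a failure to detect. Yours rests on a positive identification. Precipitation can remove GDF15 but cannot create its peptides, and your blanks cover signal from the reagents and standards. Any extra GDF15 in the pellet would leave the answer unchanged.

So yes, on that result report GDF15 as present, although a negative from this preparation would not show that it is absent.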